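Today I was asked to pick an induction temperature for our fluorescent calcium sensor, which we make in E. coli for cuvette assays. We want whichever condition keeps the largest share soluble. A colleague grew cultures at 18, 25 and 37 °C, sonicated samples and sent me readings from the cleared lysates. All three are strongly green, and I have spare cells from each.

These readings come from whatever glows and escapes pelleting, which can include bright aggregates fragmented by sonication. Any temperature could look good that way.

I'll skip the sonicator, rock cells in B-PER (4 mL/g, 15 minutes, room temperature), and spin above 20,000 × g for 10 minutes. With fractions matched for volume and calcium, I'll compare supernatant/(supernatant + pellet) using blanked fluorescence.

Experience elsewhere is mixed, and sensors may behave differently, so I'll check both lysis methods on split samples, with mEGFP confirming breakage. If only sonication releases the sensor, I'll suspect aggregation.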